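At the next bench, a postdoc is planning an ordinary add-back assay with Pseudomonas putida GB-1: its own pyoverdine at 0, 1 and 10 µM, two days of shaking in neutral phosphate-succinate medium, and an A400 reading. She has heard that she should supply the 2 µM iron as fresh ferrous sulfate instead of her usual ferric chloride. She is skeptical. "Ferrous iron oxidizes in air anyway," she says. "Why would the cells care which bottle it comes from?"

She is right about oxidation, but the two salts still give different cultures. Under her conditions, GB-1 makes negligible pyoverdine for two days with fresh 2 µM FeSO4, and it is induced with 2 µM FeCl3.

The reason is unsettled. One possibility is that the cells use Fe(II) directly, whereas poorly soluble Fe(III) leaves them short of iron and lifts the repression of siderophore synthesis. Another is that the salts supply different amounts of usable ferric iron, in which case preparation and medium would matter.

Her usual design falls short on either account. Cultures receiving 10 µM pyoverdine reach the same final level with both salts, and that level lies below the ferric control and above the ferrous one. With ferric chloride alone, she would report only repression. The low ferrous baseline reveals that even 1 µM leads to tens of micromolar pigment.

She should keep her doses, run both salts in triplicate, and subtract what she adds. Her reference for induction should be the zero-dose culture with 2 µM freshly prepared, filtered FeSO4.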